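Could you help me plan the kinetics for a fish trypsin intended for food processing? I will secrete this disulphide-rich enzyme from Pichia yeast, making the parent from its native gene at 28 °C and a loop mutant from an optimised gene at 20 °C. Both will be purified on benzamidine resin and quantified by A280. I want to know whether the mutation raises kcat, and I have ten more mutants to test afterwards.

First find out whether production affects your parent's kinetics, because your comparison changes codons and temperature along with the loop. In bovine enterokinase light chain secreted in E. coli, such changes can shift apparent kcat severalfold despite active-site affinity purification. The cause is unsettled, and for your trypsin in yeast this is only a risk to check.

1. Before ordering new genes for the whole panel, make the parent by both production routes, with at least two independent preparations each.
2. On one plate, measure their specific activity at low substrate and fit kcat and Km.
3. If the routes differ more than the replicates, move the panel to one route. If replicates scatter widely, improve preparation and quantification. If only kcat and Km move, in step, report kcat/Km.
4. Titrate active sites where possible, since A280 also counts inactive protein.

Whatever the check shows, confirm the loop mutant against the parent with the same coding background, temperature, host, induction and purification. Credit the mutation only if its effect exceeds the spread of independent preparations, and report kcat/Km alongside kcat.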